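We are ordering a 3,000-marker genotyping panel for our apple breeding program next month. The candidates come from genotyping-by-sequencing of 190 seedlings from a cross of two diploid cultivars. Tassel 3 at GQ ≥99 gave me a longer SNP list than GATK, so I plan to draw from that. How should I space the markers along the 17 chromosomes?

Before spacing them, establish which candidates segregate. Even at GQ ≥99, Tassel 3 can report many times more false SNPs than GATK, at monomorphic sites that shared-marker checks miss.

Classify every site in both lists by its heterozygote fraction. Below 0.2 means AA×AA, where all minor-allele calls are errors. Above 0.8 means AA×aa. Between these, minor allele frequency ≤0.37 means AA×Aa, and higher means Aa×Aa. Count impossible genotypes separately per class, comparing callers at equal numbers of middle-class calls. Then space only candidates with heterozygosity around 0.4–0.6 and consistent parents.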